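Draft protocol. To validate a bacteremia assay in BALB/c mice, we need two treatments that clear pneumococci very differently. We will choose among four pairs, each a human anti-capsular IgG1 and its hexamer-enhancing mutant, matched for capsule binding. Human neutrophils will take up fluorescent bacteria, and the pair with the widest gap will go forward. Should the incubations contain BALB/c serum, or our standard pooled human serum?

Comments. Unequal binding would be the usual objection, but the pairs are already matched.

More important is that the difference being selected depends on a partner supplied by the surroundings, and the surroundings will change. A molecule that works poorly with one species' partner may work adequately with another's, leaving less room for an engineered improvement.

Here the partner is complement. A wild-type anti-capsular IgG1 that looks nearly inactive in human serum can drive uptake in mouse serum and protect mice, probably because it makes better use of mouse complement. The evidence covers one antibody family, but a pair chosen in human serum could give two well-protected groups, and a sound bacteremia assay would be judged insensitive. Select in BALB/c serum, as follows.

1. Use it at 2.5%, which is enough with human neutrophils. Run 2.5% human serum depleted of IgG and IgM alongside.
2. Titrate each antibody twofold from 8 µg/mL.
3. Repeat every candidate in each serum after heating that serum at 56°C for 30 minutes. Complement-dependent uptake should disappear.
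4. Choose the pair with the widest gap in mouse serum, and confirm the separation in animals before treating it as a benchmark.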